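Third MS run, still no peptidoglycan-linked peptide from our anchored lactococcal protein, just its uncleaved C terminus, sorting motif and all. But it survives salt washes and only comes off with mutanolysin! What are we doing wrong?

Your protein may not be covalently anchored, at least in the fraction you're seeing. Salt resistance and release by mutanolysin show only tight association, since washes break only some noncovalent interactions and digestion also frees bound or trapped protein. Sortase cuts within the sorting motif, so a peptide spanning the intact motif comes from unprocessed protein. That precursor can stay in the membrane by its hydrophobic tail, survive salt and emerge when mutanolysin removes the wall or lyses cells.

Before more MS, boil broken cells twice in 4% SDS, since a mild SDS wash can leave unanchored protein behind. Wash the walls thoroughly and incubate with or without mutanolysin. Blot the medium, SDS extracts and both supernatants alongside a motif mutant or a strain lacking all sortases, and ideally a known anchored protein. Extraction by SDS points to unanchored protein. Surviving boiling SDS and then being released by mutanolysin, in a sortase-dependent way, supports anchoring.

The possibilities, likeliest first, are:

1. Sorting is inefficient or absent. If most comes out in SDS, reduce expression, since sortase can saturate. Check that the motif, hydrophobic stretch and charged tail are intact, and move any C-terminal tag upstream of the motif. If that fails, swap in a sorting signal proven in Lactococcus.

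2. An anchored population exists, but your search misses it. Linked peptides are branched and heterogeneous, so standard searches won't assign them. If signal survives SDS, trypsinise those purified walls, wash away free peptides, then release the remaining stubs with mutanolysin. Search for the peptide ending at the motif threonine with lactococcal muropeptide additions, allowing for amidation and cross-linking. Sugar oxonium ions help flag candidate spectra, including in your existing runs.

3. The junction peptide is an awkward size. Check the distance from the last trypsin site to the motif, and change protease or introduce a lysine about ten residues upstream if needed.

4. It binds the wall noncovalently. A LysM or similar domain can resist salt, but should yield to hot SDS and bind regardless of sortase.

If the junction stays elusive, SDS-resistant attachment that disappears in the mutant lets you report motif-dependent or sortase-dependent anchoring. Without that difference or the linked peptide, describe the protein as tightly wall-associated.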